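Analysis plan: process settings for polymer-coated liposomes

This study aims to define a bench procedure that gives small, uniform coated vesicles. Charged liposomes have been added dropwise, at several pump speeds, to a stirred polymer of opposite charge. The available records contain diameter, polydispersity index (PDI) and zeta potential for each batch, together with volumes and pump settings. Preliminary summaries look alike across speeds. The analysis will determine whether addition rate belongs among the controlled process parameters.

Matching results across dropwise speeds can arise in two ways. Rate may have little influence, or every speed may be slow enough to cause similar aggregation. In the second case, the probable cause is that vesicles entering first reverse their charge and attach to uncoated vesicles entering afterward. Surplus polymer does not by itself stop this. No statistical comparison confined to slow feeds can separate the explanations, so the decision will rest on additional, much faster batches.

1. We will characterize the uncoated stock by diameter, PDI and zeta potential.

2. We will convert every setting to a duration using t = V/Q, where V is liposome volume and Q is addition rate.

3. We will prepare independent replicates using an existing slow rate, approximately 250 µL/s, and one swift injection. Liposomes will always enter excess polymer stirred at about 1000 rpm. Volumes, concentrations, buffer and temperature will be fixed.

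4. The primary outcomes will be the increases in diameter and PDI over the uncoated stock, reported with their variation between batches. The condition with the smallest reproducible increases will be selected. Rate will be declared unimportant only if even the fastest delivery offers no improvement.

5. Zeta potential will serve solely as evidence of adsorption, because clustered and dispersed products can carry similar charge. Electron microscopy will be used to look for clusters that a low PDI can conceal.

6. Should aggregation persist, we will separately examine stronger stirring, lower lipid concentration and greater vesicle charge. Polymer concentration will be varied downward as well as upward. Insufficient polymer promotes aggregation, whereas larger amounts of some polymers increase size or PDI.

Support for rapid addition is limited to one bench-scale formulation, and its mechanism is inferred. We will therefore assume no threshold rate or effect size, and will report conclusions only for the durations and volumes examined.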